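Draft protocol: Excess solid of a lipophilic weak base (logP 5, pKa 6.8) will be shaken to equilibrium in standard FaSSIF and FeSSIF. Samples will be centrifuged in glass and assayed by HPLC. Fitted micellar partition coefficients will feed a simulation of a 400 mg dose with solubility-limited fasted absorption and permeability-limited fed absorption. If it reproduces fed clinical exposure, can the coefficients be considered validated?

Comments: Loss of drug on filters need not concern us, since the samples are centrifuged. The weakness is that values obtained in an incomplete substitute would be tested against an outcome that barely depends on them. Wrong values pass such a test as easily as right ones.

These media omit fatty acids, and permeability-limited fed exposure would scarcely register the resulting error. You could approve coefficients that misjudge fasting, and hence the food effect.

With a lipophilic zwitterion, oleic acid can remove about half the fasted solubility and shift fed solubility in either direction with pH, so standard media can exaggerate fasted exposure and understate the effect of food. Micelle charge is a possible cause. A partly ionized base might also respond, though its direction is unknown, so add these steps:

1. Prepare each medium with and without oleic acid and cholesterol (fasted, 0.53 and 0.027 mg/mL; fed, 6.5 and 0.72 mg/mL).
2. Measure fasted solubility at pH 6.5 and fed solubility at pH 5, 6.5 and 7.
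3. Fit the standard and supplemented pairs separately.
4. Test both sets against fasted clinical exposure.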